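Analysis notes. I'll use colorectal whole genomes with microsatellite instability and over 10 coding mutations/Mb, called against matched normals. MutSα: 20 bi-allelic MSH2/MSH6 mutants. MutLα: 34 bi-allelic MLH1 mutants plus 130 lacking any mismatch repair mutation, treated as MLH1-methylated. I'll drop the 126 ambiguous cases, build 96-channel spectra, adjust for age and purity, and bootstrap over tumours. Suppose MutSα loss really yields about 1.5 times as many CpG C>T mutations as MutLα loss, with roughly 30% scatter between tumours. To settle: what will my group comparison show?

My main question is whether the 130 tumours assigned by elimination really lack MutLα. MLH1 promoter methylation is the dominant cause of unstable colorectal cancers without a repair mutation, so most should. If 10% were hidden MutSα cases, 13 of my 164 would have the higher count, lifting that group's mean by about 4% and reducing the ratio from 1.5 to roughly 1.44. Even an implausible 30% would leave about 1.34. This error dilutes the difference and cannot plausibly erase it.

Could counting noise or saturation interfere? I expect roughly thousands to tens of thousands of CpG transitions per genome, against tens of millions of CpG sites. Sites won't run out, and counting noise of around 1–2% is small beside the 30% scatter. That scatter gives a relative standard error of about 0.30 × √(1/20 + 1/164), or 7%, so the log ratio sits five to six standard errors from zero.

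I expect a clear excess of CpG C>T mutations in MutSα tumours, around 1.4 to 1.5 times, with a bootstrap 95% interval of roughly 1.3 to 1.7. I'll read that ratio from counts, since normalised spectra can give a different one, and use the 34 confirmed MLH1 mutants as a consistency check.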